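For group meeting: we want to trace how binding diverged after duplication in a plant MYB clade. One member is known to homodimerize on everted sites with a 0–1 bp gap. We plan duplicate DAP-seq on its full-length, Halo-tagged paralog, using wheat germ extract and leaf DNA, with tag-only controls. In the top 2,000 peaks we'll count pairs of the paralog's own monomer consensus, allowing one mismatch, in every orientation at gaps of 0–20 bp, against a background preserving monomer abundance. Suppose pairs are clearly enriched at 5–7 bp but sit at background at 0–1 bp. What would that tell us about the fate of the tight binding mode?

We would be tempted to say that the paralog traded tight dimers for widely spaced ones, so let's ask what else could produce that pattern. An abundance of single sites could create chance pairs, but our background preserves monomer abundance, and chance would hardly favor 5–7 bp. Tag or bead preferences are covered by the controls. A wheat germ partner might contribute to the wider pairs, and leaf methylation might hide some sites, but neither obviously erases one spacing throughout the genome.

The more serious issue is how we recognize a pair. We are assuming that each half of a dimer site resembles the sequence preferred by a lone monomer. That is reasonable at 5–7 bp, where the domains have room to read DNA separately. At 0–1 bp they are crowded together and may share base contacts, distort the groove or give up part of the monomer preference in exchange for protein contacts. A strong tight site could therefore differ from our consensus at two or more positions in either half, and we would never count it. Also, if our consensus includes an extra flanking base, the same physical arrangement could become an overlap, outside our search range.

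Duplicates would reproduce that blind spot faithfully, and finding the wider pairs would only validate the search where its assumption is safest. Simply allowing more mismatches in a short MYB motif would probably drown any signal. We don't know that the tight halves are altered, but the risk falls precisely on the mode we would be declaring lost.

Our reading would be that the paralog very likely favors a wider arrangement among consensus-like sites, while the fate of tight binding remains unresolved. Before calling it lost, we'll search the same peaks for the tight site as one composite motif, seeded from the known member's whole site and allowed to refine, with overlapping halves permitted. Enrichment there would suggest that both modes coexist in the paralog.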